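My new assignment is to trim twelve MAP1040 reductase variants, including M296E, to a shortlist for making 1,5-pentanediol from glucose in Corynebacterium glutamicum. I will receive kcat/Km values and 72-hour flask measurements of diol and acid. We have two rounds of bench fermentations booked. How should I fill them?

Sorting by efficiency would lose M296E, which is roughly tenfold less efficient and nothing special in flasks, yet beats wild type in batch. If, as seems likeliest, it wins by keeping toxic aldehyde down, rewarding speed would mean rewarding harm to the cells.

I need the fermenter's answer before ranking anything. Round one gets duplicates of wild type, a weaker-promoter version and M296E. Should both slower strains come out ahead, I will try high, middle and low activities in round two, requiring normal flask titer and forgiving unconverted acid.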